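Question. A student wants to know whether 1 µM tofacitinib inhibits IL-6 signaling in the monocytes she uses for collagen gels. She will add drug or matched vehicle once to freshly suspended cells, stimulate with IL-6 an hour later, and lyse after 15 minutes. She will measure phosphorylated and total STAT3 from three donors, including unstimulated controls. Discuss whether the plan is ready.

Model answer. One initial dose is expected to cover the whole experiment. That assumption can mislead when an outcome develops through stages long after dosing. In attached fibroblast–monocyte gels, for example, tofacitinib at 0 h spares contraction, whereas addition at 24 h largely prevents it, for unknown reasons.

Such a mismatch needs an extended interval, and this plan has none. The student triggers the signal herself and collects it 75 minutes after dosing, with STAT3 lying directly downstream of JAK. She should proceed with the single pretreatment and compare the ratio of phosphorylated to total STAT3 with vehicle within each donor.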